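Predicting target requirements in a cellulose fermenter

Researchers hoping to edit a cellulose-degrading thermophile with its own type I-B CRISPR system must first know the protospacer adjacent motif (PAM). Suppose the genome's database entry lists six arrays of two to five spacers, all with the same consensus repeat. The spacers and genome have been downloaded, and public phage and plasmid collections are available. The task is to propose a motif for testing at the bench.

Verify the spacer ends before looking for targets. In short arrays, software may truncate the repeat and count the missing portion as spacer, sometimes identically in every array. Seven misplaced bases add about five mismatches to a genuine target. At the 5′ end, they also push the extracted flank past the PAM, however wide that flank is made.

Orient the arrays using transcription data or a characterized related repeat. Tabulate base frequencies inward from both ends of the distinct spacers. Where several successive end positions are almost constant, join them to the neighboring repeat, placing the boundary where conservation disappears. Extend the outermost repeat likewise and confirm that internal copies agree. Leave variable ends and lone conserved bases intact. Inspect gaps between nearby arrays for degenerate repeats with further spacers.

Next, search the collections, excluding arrays, and filter on full-length alignments. Plot ten bases from each side of the nonredundant targets, using the spacer-matching strand. Several spacers should support a motif immediately 5′ of the target.

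The prevalence of this error is poorly documented, so inspect each genome, and confirm the motif by interference assay.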